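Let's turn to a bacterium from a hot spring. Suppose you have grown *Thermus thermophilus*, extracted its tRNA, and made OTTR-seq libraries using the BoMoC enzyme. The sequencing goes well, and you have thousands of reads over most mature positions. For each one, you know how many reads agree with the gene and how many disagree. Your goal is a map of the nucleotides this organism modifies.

What catches an experienced eye is that a thermophile's tRNAs are mostly G and C. In archaeal libraries made this way, those two bases often show over 5% misincorporation where no modification is likely. Draw a single line at 5%, and you risk filling your map with noise.

Won't statistics protect you? Unfortunately, background differs from site to site. With enough reads, a noisy unmodified G tests significantly higher than other Gs, and it does so again in every replicate.

So you need two hurdles. First, test each site against the 75th percentile of rates for its reference base, and require a Benjamini–Hochberg adjusted p below 0.05. Second, and this is the one to remember, demand a rate above 10% for G or C, and above 5% for A or U. Sites clearing only the first hurdle are moderate-confidence candidates.

These numbers were chosen empirically for archaea, so check them in your bacterium. Plot each base's rates on a log scale, with known modifications separated, and raise any cutoff that much of the background crosses.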